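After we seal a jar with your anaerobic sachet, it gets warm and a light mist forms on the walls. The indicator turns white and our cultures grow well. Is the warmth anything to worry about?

No, the warmth is normal. The sachet removes oxygen through a reaction that releases heat, and the mist is moisture condensing on the cooler jar walls. The warmth usually fades within an hour or two, and your white indicator and good growth show that the system is working.

Carry on as you are, keeping the sachet in its holder or beside the stack so it doesn't rest directly on a plate. Incubating plates upside down keeps condensation off the agar.

A used sachet may warm up again when you open the jar, so let it cool on the bench, away from anything flammable, before discarding it.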